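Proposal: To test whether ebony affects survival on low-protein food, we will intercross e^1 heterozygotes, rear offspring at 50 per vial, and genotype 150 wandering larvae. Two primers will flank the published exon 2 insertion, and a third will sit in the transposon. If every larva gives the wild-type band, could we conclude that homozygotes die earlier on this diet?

Review: This reads a missing genotype as missing animals, using a test derived from a published description. Stocks can keep their phenotype without matching that description, leaving the test unable to recognise a whole class. If e^1 chromosomes also give the wild-type band, living homozygotes will resemble heterozygotes or wild types, and you will report lethality that isn't there.

For unknown reasons, e^1 can indeed give a normal-sized product across the annotated insertion. Reports are mixed, so test dark homozygous adults from your stock before crossing. If that band appears, the assay is unusable, even with the third primer.

I would then substitute e^11, which has a roughly 500 bp deletion and no detectable protein. Locate and flank the deletion, confirm two bands in known heterozygotes, and look for about 1:2:1 on standard food before interpreting any shortage.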